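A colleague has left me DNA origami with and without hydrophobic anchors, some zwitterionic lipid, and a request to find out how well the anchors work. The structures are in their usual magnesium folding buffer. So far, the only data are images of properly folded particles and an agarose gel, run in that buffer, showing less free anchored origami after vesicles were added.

Above all, I must eliminate magnesium from the sample, vesicles, gel and running buffer. It can link bare DNA to membranes and exaggerate what the anchors achieve. Topping up with NaCl would leave me exposed during loading, when sodium spreads away and magnesium arrives from the tank.

Sodium's job will be to keep the origami folded. My buffer for both origami stocks and the vesicles will be 50 mM HEPES, 500 mM NaCl, pH 7.6. Five 400 µL rinses through a 100 kDa filter should complete the exchange.

Next I will give 4 nM origami an hour with lipid ranging from zero to 500 µM. Separation takes 90 minutes at 65 V in an ice-water bath, using 1.5% agarose and magnesium-free 0.5× TAE throughout. The fraction bound is the proportion of free-band intensity lost relative to the sample without lipid.

Success elsewhere has been uneven, so I will reimage the exchanged particles and make sure the highest lipid dose leaves the anchorless band alone before believing my curve.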